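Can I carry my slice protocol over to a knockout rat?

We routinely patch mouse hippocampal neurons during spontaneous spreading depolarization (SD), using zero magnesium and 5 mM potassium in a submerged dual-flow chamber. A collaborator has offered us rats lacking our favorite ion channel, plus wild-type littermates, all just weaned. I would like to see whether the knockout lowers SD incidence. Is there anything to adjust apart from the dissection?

Yes, the change of species will probably remove the event you want to count. Dual flow gets SD from around 80% of mouse slices, compared with around 20% under top-only flow, but that success does not transfer. Submerged rat slices give little or no SD, even from weanlings. Both genotypes could score zero whatever your channel does.

Decide what you most need to keep. For spontaneous SD while patching, stay with mice. For spontaneous SD in these rats, move to a true interface chamber and field recordings. To patch rat cells during SD, trigger it with focal potassium, accepting that you are now studying evoked events. Or keep everything and compare seizure-like events (SLEs), which should appear in roughly three quarters of control slices, plausibly anywhere from half to nine tenths.

The evidence is limited and strain could matter, so try your wild types first:

1. Run 350 μm horizontal slices at 32°C and 5–7 mL/min for the whole hour. Even mouse slices take over half an hour on average to start.

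2. Record DC potential in CA3 and image transmitted light. SD usually begins there, and in mice only about half the waves reach CA1.

3. Do not classify by the opening bursts, which look alike. Taking mouse values as a guide, SLEs are trains above 1 Hz with shifts around −0.7 mV and a few percent brightening everywhere at once. SD gives around −3 mV and a front of about 15% brightening that advances at 3–4 mm/min. Derive your cutoffs from your own traces.

4. Score both outcomes for each slice, since slices with SD tend to have fewer SLEs.

5. Interleave mouse slices to prove the rig still produces and detects SD. If none of n rat slices shows it, quote about 3/n as the 95% upper limit, or higher if slices cluster by animal.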